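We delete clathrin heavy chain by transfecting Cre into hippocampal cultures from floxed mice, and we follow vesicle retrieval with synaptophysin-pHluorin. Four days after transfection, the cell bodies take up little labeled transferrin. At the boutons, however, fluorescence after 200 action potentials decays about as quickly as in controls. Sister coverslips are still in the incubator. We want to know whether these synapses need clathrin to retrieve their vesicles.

The usual reasoning treats blocked transferrin uptake as proof of sufficient depletion, which wrongly assumes that both processes need equal amounts of clathrin.

Deletion stops new supply, so existing protein dwindles over days. Each readout is therefore a function of the remaining fraction, R, and the less tolerant process fails first. Near R = 1/4, transferrin uptake is largely lost while retrieval is almost normal. Near R = 1/8, expect retrieval to slow severalfold, even at body temperature. Between those thresholds, a dependent process looks independent.

It follows that you must measure R. Immunostain and calculate R = (transfected soma − background)/(untransfected neighbor − background). Sample daily from R ≈ 0.3 until it reaches 0.1 or less, running both assays alongside. Normalize pHluorin as (F − baseline)/(peak − baseline), take the initial decay slope, and plot both readouts against R.

If retrieval fails, check for rescue by wild-type clathrin, unchanged levels of other endocytic proteins, and quenching by external acid. Otherwise, claim only tolerance of the depletion reached. Laboratories disagree on this dependence, so locate the threshold in your own cultures.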